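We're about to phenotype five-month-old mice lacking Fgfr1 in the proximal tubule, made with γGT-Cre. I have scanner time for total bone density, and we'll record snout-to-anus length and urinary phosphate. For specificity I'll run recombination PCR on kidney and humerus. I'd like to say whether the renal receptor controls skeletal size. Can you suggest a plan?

Add spine as a separate PCR sample, using several Cre-positive flox/+ mice and Cre-negative controls. Check all tails and radiograph all spines. These knockouts often have curly tails and malformed vertebrae, and limited evidence shows spinal excision while long bone stays negative.

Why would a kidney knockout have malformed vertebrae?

Nobody knows. Cre might delete the gene in cells that guide spinal development, but tubular dysfunction or the transgene itself could be responsible. Whatever the cause, if spines are positive or malformed, report length and total density as potentially confounded and don't yet credit the kidney.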